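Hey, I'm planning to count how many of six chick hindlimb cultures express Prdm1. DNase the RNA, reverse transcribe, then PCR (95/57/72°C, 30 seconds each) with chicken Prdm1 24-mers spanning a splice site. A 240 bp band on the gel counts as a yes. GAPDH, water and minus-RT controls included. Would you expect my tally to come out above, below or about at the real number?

I'd expect about the real number, since a 240 bp product is an easy target and endpoint RT-PCR suits a yes-or-no question. Genomic DNA or stray amplicon could push the tally up, but DNase and primers spanning a splice site make genomic signal unlikely, and your minus-RT and water lanes would expose contamination. A failed RNA prep or reverse transcription could push it down, but GAPDH would flag that. With a normal 30 to 35 cycles, you should miss only trace expression. So if the controls behave, your tally should match the number of cultures expressing Prdm1 mRNA.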